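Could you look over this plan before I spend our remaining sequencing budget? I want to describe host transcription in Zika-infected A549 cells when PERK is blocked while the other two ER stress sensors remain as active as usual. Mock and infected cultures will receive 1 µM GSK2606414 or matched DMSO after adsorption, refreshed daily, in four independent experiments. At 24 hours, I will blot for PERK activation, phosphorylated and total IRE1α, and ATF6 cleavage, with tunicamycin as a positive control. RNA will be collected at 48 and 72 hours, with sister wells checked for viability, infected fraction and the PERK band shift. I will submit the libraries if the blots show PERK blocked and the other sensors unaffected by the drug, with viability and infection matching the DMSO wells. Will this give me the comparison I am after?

Adding the drug after adsorption keeps it from altering initial entry, and your sister wells would reveal differences in cell death or viral spread large enough to dominate the RNA. Loss of inhibition is covered too, since you refresh daily and check the PERK band shift at each harvest. GSK2606414 does inhibit other kinases at this dose, notably RIPK1. The treated mock cultures only partly account for that, so the results will describe inhibitor treatment, with some uncertainty about attributing individual genes to PERK.

Your comparison also requires IRE1α and ATF6 to be behaving as usual when the RNA is collected. That evidence comes from 24 hours, one or two days before the harvests. Can it be carried forward? PERK normally slows translation and so limits the protein entering a stressed ER. Zika replicates on ER membranes and keeps adding to that load as infection develops. With the brake removed, the other sensors could look normal at 24 hours and be much more active by 48 or 72. PERK signaling also supports ATF6 activation, so a later decrease is possible as well.

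Nothing you measure at harvest would reveal either change. Cells can be equally viable and equally infected, with PERK fully blocked, while their other stress pathways diverge. Tunicamycin shows only that the blots can detect activation. You would submit the libraries, find altered chaperone and ER degradation genes, and interpret them as PERK loss against a steady background, when XBP1 or ATF6 had driven them. Four experiments would simply reproduce that shift. XBP1 splicing in the reads might alert you, but only after the money was spent.

I cannot say that this will happen, but the coupling is too direct to gamble your budget on. Extend the IRE1α and ATF6 blots to the 48 and 72 hour lysates you are already making, and freeze the RNA meanwhile. Sequence only the time points where both sensors match their DMSO controls. If neither qualifies, hold the submission.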